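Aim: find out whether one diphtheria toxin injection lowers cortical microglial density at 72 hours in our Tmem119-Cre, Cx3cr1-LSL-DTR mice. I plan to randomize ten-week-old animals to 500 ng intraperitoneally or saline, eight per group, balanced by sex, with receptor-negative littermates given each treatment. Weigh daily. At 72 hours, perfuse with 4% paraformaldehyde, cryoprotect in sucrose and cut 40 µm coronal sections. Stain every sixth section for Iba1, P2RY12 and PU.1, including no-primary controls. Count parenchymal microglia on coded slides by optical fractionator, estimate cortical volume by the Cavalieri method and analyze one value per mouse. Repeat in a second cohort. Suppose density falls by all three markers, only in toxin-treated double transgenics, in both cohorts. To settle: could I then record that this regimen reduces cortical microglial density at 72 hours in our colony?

Counting microglia by immunostaining works best in resting cortex, where each cell reliably displays its markers and the tissue holds its shape. Three days after toxin, we may have neither condition, so let us ask whether density could appear to fall while the cells remain.

The first worry is that survivors become invisible. Reactive microglia can lose much of their P2RY12, so that stain alone could mislead us. However, Iba1 usually holds steady or rises with activation, and PU.1 is a nuclear lineage factor that does not depend on intact processes. All three disappearing from living cells is unlikely. Incoming monocytes could carry Iba1 and PU.1, but they would tend to mask a loss, so they cannot explain the supposed decline.

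Next we consider geometry. Swelling could spread the same cells through more tissue, but the fractionator estimates total number independently of volume, and the Cavalieri measurement would reveal that dilution. Enlarged survivors should not distort the result, because each cell is counted once regardless of size. Antibody penetration can be incomplete in 40 µm sections, although it would have to worsen for all three stains, in just one group, twice.

Could the toxin be acting nonspecifically? The dose is substantial, but the native mouse receptor binds it poorly, and toxin-treated receptor-negative littermates test that possibility directly. Saline-treated double transgenics cover the effects of Cre and the modified Cx3cr1 allele. Recombination in some border or peripheral macrophages remains possible, and would matter if we claimed selective depletion or attributed a behavior to microglia. We are claiming neither. Likewise, later repopulation does not affect a statement confined to 72 hours.

None of these risks seriously threatens the proposed wording, so we should go ahead as planned. If both cohorts give the stated pattern, we can record with high confidence that this regimen reduces cortical microglial density at 72 hours in this colony, with little risk that the decline is a staining or counting artifact.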